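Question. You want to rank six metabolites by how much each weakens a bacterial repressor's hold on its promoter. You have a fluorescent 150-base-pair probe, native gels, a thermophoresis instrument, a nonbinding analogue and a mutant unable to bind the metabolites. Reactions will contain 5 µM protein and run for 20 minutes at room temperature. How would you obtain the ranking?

Model answer. The tempting score is free probe, which treats everything absent from one band as specifically bound. An amount inferred from disappearance includes every other route of disappearance, and so comes out too high. A greasy drug incubated with liver membranes, for example, can vanish without being metabolized, to an extent that differs inexplicably between preparations.

Here the other route is precipitation of protein with DNA, a real possibility at micromolar concentrations. A metabolite that prevents it frees probe while barely changing affinity, and could wrongly come first. The mutant cannot expose this, because release and solubilization both require ligand binding.

I would therefore image whole gels, measuring free probe, discrete complex, smear and well signal separately. Dividing each by the total in a DNA-only lane reveals missing material too. Free probe gained while the complex holds steady suggests solubilization.

For the ranking, I would spin out precipitate and run full thermophoresis titrations with no ligand, each metabolite at saturation, and the analogue. If spinning removed much material, I would lower the protein concentration or adjust the salt. I would rank by Kd with ligand divided by Kd without, counting only changes clearly beyond replicate uncertainty and the analogue's effect.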